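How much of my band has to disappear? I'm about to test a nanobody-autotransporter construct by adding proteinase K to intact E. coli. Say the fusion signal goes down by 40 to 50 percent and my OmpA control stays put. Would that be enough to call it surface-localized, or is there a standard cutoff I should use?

There is no fixed cutoff. Your benchmark is how much soluble periplasmic protein those same cells lose. In MC1061 with nanobody-autotransporter constructs, SurA can be nearly halved while OmpA stays put, and a fusion can show a drop like yours yet fail to stain externally. The figure may differ in your setup, so check it: blot your PMSF-stopped mock and protease samples for SurA too, and work out each percentage drop. Call the fusion surface-localized only if it falls distinctly further than SurA and you can also detect it by immunofluorescence without permeabilizing.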